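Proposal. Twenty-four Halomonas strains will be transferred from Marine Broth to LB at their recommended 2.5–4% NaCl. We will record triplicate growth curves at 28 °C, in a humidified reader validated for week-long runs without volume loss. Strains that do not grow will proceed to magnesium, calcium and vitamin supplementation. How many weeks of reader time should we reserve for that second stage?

Review. Evaporation would normally limit such a schedule, but your reader's validation covers that.

The booking depends instead on a sorting step whose settings were established in another medium. Because a requirement can differ between backgrounds, such a step rejects organisms that merely need a different setting along with those that lack something. Your matched NaCl could send roughly four times as many strains into supplementation as need investigating.

Halomonas salt requirements change with the base medium, for reasons still unknown, and most low-salt failures in LB disappear at 8% NaCl alone. Spend the time first on precultures in LB with 80 g total NaCl per litre, with 20 g in parallel and Marine Broth controls. Allow 14 days from frozen stock, then two to six days for curves started at OD600 0.05, blanking each salt level separately. Reserve supplementation for strains that fail at matched, 2% and 8% NaCl. Expect only a few, so provisionally book one week.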